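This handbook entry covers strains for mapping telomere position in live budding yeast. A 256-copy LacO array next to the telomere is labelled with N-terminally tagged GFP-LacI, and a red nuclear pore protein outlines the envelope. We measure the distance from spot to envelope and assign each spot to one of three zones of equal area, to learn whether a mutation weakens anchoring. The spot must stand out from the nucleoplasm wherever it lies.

1. **Express degron-free GFP-LacI from the weak REV1 promoter.** This gives low background with bright spots, and matters more than anything below.
2. **Do not add the CLN2 degron to darken the nucleus.** It reaches about the same background, but with spots around 15-fold fainter, which are hard to find and place in a zone.
3. **Check inherited degron strains against the stable version.** Use a few independent transformants with the same array, tag position and settings. Compare spots in cells matched for nuclear background at your low working level, since equally dark nuclei can have very unequal spots. Switch if the stable version is clearly brighter, and keep either if they are alike.
4. **If a project requires the degron, put GFP on LacI's C-terminus.** At low expression, expect about five times the spot brightness and less than half the background. It may still fall short of stable protein.
5. **Use one reporter for every genotype,** so that differences in detection cannot pass for differences in anchoring. For new mapping strains, use the construct in step 1.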